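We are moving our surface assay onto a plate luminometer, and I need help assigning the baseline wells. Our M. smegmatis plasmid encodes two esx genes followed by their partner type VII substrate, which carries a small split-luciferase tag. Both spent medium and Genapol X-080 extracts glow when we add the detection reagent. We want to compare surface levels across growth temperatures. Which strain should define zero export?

Try a plasmid lacking both esx genes first, with the promoter and the substrate's translation signals, coding region and tag intact. A secretion motif mutant can give dark medium but an undiminished extract, so using it as zero could cancel your real signal. The pair deletion can darken both.

Because this has been shown for just one substrate, first read lysed whole cells, medium, extract and lysed extracted pellet from both strains in matched buffers. Adopt the baseline if the deletion's cells glow clearly, its medium and extract do not, and lysis and surface markers remain normal.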